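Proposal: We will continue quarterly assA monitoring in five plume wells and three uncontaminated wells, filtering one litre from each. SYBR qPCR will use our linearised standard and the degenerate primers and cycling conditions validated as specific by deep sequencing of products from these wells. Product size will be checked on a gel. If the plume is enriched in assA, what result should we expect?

Review: Accepting a product by length can hide a mixture, as when a reverse transcriptase jumps to the wrong template yet makes a band of the intended size. In broad SYBR assays, unrelated genes can likewise inflate counts behind a correct band and even a matching Sanger read. That requires the primers to amplify appreciable amounts of other DNA from the samples concerned. Deep sequencing is the test for this, and your assay has passed it in these same wells.

Expect enrichment to appear as plume counts clearly above those of the uncontaminated wells. Run the assay as written, and report copies per litre from the standard curve.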